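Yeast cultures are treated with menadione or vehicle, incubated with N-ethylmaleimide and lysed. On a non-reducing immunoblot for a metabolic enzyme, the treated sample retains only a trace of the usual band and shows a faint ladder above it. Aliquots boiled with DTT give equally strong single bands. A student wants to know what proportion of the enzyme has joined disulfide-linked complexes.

Question 1. Does the lost monomer signal give that proportion?

No. Reversible oxidation can stop an antibody from recognizing monomer, so most of the enzyme might be sitting unseen at its usual position. Boiling with DTT both exposes such monomer and dismantles complexes, so recovery cannot distinguish them.

Question 2. Which experiment can distinguish them?

A diagonal gel can, because it records size before restoring detection. Run each lysate without reductant, cut out its lane, and heat the strip for 15 minutes at 65 °C in DTT. Begin at 500 mM and titrate until recovery levels off. Place the strip horizontally on another gel, cover it with reducing buffer, run, and immunoblot.

Question 3. How is the result read, and how firmly?

Measure the monomer spot on the diagonal, D, and add up the other spots at that height, C, avoiding saturation. Roughly C/(C + D) was complexed, although very large complexes may be undercounted. Evidence for masking comes from one protein, so check whether this enzyme's monomer signal actually recovers relative to vehicle.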